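A background can be subtracted safely only if the treated sample still has it. My reading on light-activated disinfectant coatings shows why. Bare rough plastic can remove many suspended bacteria, probably because they stick, yet coated plastic removes few in darkness. Deducting the bare loss understates killing, so each surface needs its own dark baseline.

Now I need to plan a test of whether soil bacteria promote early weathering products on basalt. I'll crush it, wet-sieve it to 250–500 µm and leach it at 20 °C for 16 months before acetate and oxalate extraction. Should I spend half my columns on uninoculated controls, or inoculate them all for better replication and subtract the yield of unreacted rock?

Unreacted rock resembles the bare plastic, since its surface differs from the one I'll finally measure, and its signal needn't carry over. Fresh fractures and fines probably dissolve readily in the extractants, and leaching wears them away. I'd deduct a background that had partly gone, and might decide that bacteria suppress product formation.

Washing won't rescue this. Basalt in particular can give more to both reagents freshly crushed and repeatedly rinsed than after 20 months of weathering. I can't switch leaching off as one would a lamp, so I'll take the replicated uninoculated columns, with the same water and harvest date. Inoculated minus uninoculated will give a relative bacterial effect. Initial and final yields will go side by side as extractable pools, with absolute secondary formation left open.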